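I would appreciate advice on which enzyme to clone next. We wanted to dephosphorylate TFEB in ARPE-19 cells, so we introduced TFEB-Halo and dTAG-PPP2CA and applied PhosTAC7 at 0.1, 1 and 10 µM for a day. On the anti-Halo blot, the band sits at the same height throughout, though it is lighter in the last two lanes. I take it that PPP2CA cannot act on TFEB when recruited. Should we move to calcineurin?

Writing off PPP2CA would blame the enzyme for what is probably a failure of the tag and ligand. Those lighter lanes matter. Chloroalkane HaloTag-dTAG compounds can reduce TFEB-Halo levels progressively without moving the band, whereas the same phosphatase can shift overexpressed TFEB within about half an hour through a non-covalent bridge. The reason for the loss is unsettled, and each target needs its own pairing tested.

Make TFEB-bromoTAG your next clone. Keep dTAG-PPP2CA, and begin with two hours of BDPIC at 100 nM.

Then titrate each compound against its TFEB fusion in cells with equal levels of active PPP2CA, the H118Q mutant, or bare dTAG. Quantify all TFEB species against a loading control, and normalise any phospho-antibody signal to total TFEB. Include lambda-treated lysate to locate the dephosphorylated form.

If PhosTAC7 weakens the band in every background, record that as depletion. If BDPIC lowers its position only with active enzyme, you have dephosphorylation. Follow up with co-immunoprecipitation and a washout, which should return the band to its starting height in about one to four hours.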